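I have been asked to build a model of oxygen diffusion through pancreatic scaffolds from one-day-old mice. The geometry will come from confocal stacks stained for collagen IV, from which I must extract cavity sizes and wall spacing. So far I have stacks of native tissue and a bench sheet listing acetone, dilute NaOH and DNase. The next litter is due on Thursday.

My model can only be as good as its geometry. Matrix this young tends to fall in on itself without its cells, however gentle the alkali, so I would be calculating diffusion through an artifact. I need to brace it while the cells are still inside.

Aldehydes would fix the cell contents too. The carbodiimide EDC links carboxyl groups to amines and probably stays outside intact cells, so it must precede the acetone.

I will give each fresh pancreas 5 minutes at room temperature in newly dissolved 5 mM EDC in 0.1 M MES, pH 4.7. Next come acetone for 2 hours, changed halfway, 10 mM NaOH until transparent (about 20 minutes), and about 500 U of DNase I for 2 hours at 37°C. I will agitate throughout, rinse with ultrapure water after each treatment, and wash for three days in PBS with antibiotics.

Shape preservation has only been judged qualitatively. Before modeling, I will therefore check cavity sizes against my native stacks and confirm that nuclei, cytoplasm and E-cadherin are gone.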